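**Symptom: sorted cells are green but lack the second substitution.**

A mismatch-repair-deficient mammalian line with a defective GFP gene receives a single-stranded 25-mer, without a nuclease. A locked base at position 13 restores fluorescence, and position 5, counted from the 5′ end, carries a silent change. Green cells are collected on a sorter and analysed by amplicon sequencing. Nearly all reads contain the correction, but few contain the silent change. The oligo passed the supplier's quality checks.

**Likely cause:** An endonuclease clips the annealed oligo between the two changes. Tighter gating cannot help, because fluorescence reports only the central edit.

**Fix:** Reorder with phosphorothioates at linkages 5–6, 6–7 and 7–8, directly inward of the silent change. Keep that base as DNA and the other linkages as phosphodiesters. A block at the 5′ terminus misses the cut, and one further inward rescues only partly.

**Check:** Support comes from drug selection at one locus, so run both oligos together. Compare the green fraction multiplied by the fraction of reads with both changes.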